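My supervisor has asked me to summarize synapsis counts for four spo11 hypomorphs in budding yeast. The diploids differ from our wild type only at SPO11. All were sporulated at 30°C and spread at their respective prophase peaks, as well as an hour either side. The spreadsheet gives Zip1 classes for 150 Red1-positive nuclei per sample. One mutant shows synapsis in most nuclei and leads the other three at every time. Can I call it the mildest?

Abundant synapsis in a hypomorph would worry me if the cells had been held in prophase, as happens with an NDT80 deletion. A long hold rescues some severe alleles far more than others. But these strains are altered only at SPO11, so NDT80 is intact and no arrest was imposed.

I can read the counts as they stand. I'll divide nuclei with partial or full synapsis by the Red1-positive total, plot the peak values, and report the leading mutant as having the mildest synapsis defect at 30°C.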